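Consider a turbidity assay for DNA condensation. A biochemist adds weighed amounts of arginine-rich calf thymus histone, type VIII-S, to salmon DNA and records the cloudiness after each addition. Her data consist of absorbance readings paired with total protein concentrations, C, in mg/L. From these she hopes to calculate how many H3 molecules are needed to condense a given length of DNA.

Core histones purify together, so C sums several proteins. If H3 contributes mass fraction f, its micromolar concentration is fC/15.3. Assuming purity gives C/15.3, which is too high by a factor of 1/f. Limited evidence indicates that f is small, with H4 and H2 variants supplying most of the mass. Measure it for each lot by LC-MS/MS, backed by immunoblotting.

Those other histones also bind DNA, so absorbance reveals neither f nor H3's own contribution. It follows that she must report mg/L of mixed core histones and titrate pure H3 to answer her question.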